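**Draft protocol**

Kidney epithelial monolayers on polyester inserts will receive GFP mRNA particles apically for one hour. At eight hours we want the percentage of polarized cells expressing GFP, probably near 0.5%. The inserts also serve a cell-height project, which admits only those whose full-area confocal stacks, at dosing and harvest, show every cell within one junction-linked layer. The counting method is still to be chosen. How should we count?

**Comments**

A small signal is to be assigned to a structure, and a bulk count would include anything lying against that structure. On inserts, this can mean unpolarized cells above a sealed sheet, which take up the dose and pass for successful apical delivery.

That error requires cells on top. Dextran exclusion could not establish their absence, but full-area stacks do, and every admitted insert has them at both ends of the experiment. The cells harvested will therefore be monolayer cells, and ordinary flow cytometry will serve.

1. Dissociate each insert at eight hours and add a viability dye.
2. Set the GFP gate with undosed cells.
3. Acquire at least 20,000 live single cells, for about 100 positives.
4. Report the positive percentage for each insert.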